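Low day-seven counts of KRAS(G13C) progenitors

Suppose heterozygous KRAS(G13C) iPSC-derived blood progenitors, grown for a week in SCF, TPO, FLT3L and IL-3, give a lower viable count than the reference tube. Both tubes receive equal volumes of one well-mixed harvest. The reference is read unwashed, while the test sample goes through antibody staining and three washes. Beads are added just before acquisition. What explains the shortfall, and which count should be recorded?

Cause: Cells are being lost during staining and washing.

Low yield in this medium has a different meaning when mutants are compared with isogenic wild type. Mutant progenitors give fewer cells than wild type with IL-3, although they cycle more and die less in SCF plus FLT3L. That finding varies between labs, so genotype comparisons call for a local check with and without IL-3. These two tubes, however, come from one harvest. Their genotype, progenitor makeup and cytokine exposure are identical, and the gap arises after growth has ended. Neither altered signaling nor a different starting population can account for it.

Remedy: Use the usual no-wash count. Mix the harvest, take a measured aliquot, add viability dye and a known number of beads, and acquire it without centrifuging. Calculate viable cells per well as (live events / bead events) × beads added × (harvest volume / aliquot volume).

Keep the culture medium as it is, use the stained tube for marker analysis, and record the unwashed count as the yield.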